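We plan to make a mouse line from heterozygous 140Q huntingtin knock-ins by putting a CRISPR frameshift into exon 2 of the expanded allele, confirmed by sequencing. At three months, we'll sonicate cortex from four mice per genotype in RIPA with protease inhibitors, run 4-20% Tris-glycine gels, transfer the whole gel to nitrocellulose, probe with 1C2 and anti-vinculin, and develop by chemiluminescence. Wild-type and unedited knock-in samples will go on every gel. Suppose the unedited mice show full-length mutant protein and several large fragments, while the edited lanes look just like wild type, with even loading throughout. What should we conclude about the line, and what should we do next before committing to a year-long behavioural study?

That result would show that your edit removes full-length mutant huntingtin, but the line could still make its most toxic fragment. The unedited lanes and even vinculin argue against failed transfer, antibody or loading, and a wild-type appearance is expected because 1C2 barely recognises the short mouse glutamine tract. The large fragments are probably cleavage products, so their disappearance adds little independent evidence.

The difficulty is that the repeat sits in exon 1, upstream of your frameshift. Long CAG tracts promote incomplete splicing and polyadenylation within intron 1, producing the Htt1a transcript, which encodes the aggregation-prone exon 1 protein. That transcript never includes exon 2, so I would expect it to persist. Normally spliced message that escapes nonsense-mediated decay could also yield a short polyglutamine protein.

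Before trusting an empty lane, ask whether the antibody has been shown to detect the particular form you expect to remain. Here it has detected only long forms, even in unedited mice that should also contain exon 1 protein. The blot therefore cannot establish a null.

Reasoning gets no further than that doubt, and the rest had to be found by trying antibodies on this tissue. In direct blots of knock-in brain, the short protein can be present and soluble yet invisible to 1C2, while mEM48 detects it. The cause is unproven, and findings are mixed across laboratories, so make the comparison yourself.

Before committing the year, probe your three-month lysates with concentrated mEM48, beginning at 1:50. Run an exon 1 transgenic sample of similar repeat length alongside, because the fragment migrates anomalously, at roughly 50 kDa on these gels. Require the band to be absent from wild type, since mouse IgG heavy chain runs there too. If the edited mice have it, treat them as a fragment-expressing line.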